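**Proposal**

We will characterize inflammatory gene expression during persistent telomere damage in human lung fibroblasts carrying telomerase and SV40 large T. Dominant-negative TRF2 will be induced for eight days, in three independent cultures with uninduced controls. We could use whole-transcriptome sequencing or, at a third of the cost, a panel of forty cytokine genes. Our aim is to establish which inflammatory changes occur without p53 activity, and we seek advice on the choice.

**Review**

The aim rests on an inhibitor producing a true zero, which the cheaper assay would never test. Inhibitors commonly leave some activity, and a powerful stimulus can make that remainder substantial. Movement researchers face this when they ask people to stop compensating deliberately for distorted visual feedback. Some compensation probably continues, and is counted as unconscious learning.

Here large T is expected to silence p53 through eight days of damage signalling. If it falls short, cytokine changes shaped by p53 would be reported as occurring without it, and the panel would give little warning.

I recommend sequencing. Mouse fibroblasts immortalized with large T are not p53-null: after TRF2 deletion they can induce p53 targets and cease proliferating, probably because strong signalling activates enough p53 despite inhibition. That evidence is narrow, so in human cells it is only grounds for suspicion. Test for Hallmark p53 enrichment, check whether CDKN1A, MDM2 and GDF15 rise together, and assay colony formation. Do this before attributing any result to p53 inactivation, and confirm any claim of independence in a verified TP53 knockout given the full eight days.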